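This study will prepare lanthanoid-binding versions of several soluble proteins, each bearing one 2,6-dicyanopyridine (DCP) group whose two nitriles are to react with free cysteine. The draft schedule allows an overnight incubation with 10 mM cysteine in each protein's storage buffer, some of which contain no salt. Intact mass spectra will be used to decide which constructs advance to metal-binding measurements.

The draft incubation risks rejecting usable constructs. On GB1, it converts no nitrile without salt and only one with 300 mM NaCl. Salt might screen repulsion involving cysteine's carboxylate, or its effect might stem from GB1's own surface charge.

All constructs will instead receive 0.5 M cysteine, 300 mM NaCl and 10 mM TCEP for 30 minutes at pH 7.5 and 25 °C. This completes GB1's tag and nearly completes those on ERp29 and maltose binding protein. Gains of 0, 104 and 208 Da over the DCP-protein will be scored as unreacted, half-converted and finished. Only finished constructs will advance.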